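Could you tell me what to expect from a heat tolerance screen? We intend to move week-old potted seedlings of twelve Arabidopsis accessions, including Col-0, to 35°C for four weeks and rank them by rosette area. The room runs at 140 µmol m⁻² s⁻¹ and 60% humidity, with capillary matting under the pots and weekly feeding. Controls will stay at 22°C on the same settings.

Your two treatments share a humidity percentage, but that doesn't make their air equally drying. Evaporation follows the gap between the vapor that air holds and what it could hold, and the gap widens quickly with warmth. An experiment built this way tests resistance to water loss along with resistance to heat.

For you, that gap is about 1.1 kPa in the controls and 2.2 kPa in the hot room. Expect stalled rosettes and possibly deaths, probably because uptake can't match transpiration even on wet matting. The accessions would look less heat tolerant than they are, and any ranking might partly reflect how they handle water.

Keep the hot room at 80% relative humidity or higher for the whole four weeks. Potted Arabidopsis needs this for prolonged growth above about 32°C, and with it can continue making leaves at 36°C, although it will be sterile. Put a logger among the pots while the room is hot. If it reads low, add a humidifier and check the temperature again. Your controls can stay at 60%, which will then give a closely matched deficit. The 80% figure is one laboratory's experience, so try a tray of Col-0 first, and don't call any accession heat sensitive until it has failed in humid air too.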